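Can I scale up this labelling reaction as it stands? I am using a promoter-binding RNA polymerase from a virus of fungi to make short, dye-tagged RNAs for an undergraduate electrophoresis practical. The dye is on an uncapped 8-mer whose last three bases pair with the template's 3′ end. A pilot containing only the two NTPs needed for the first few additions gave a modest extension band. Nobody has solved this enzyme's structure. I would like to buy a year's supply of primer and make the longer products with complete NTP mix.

Hold the bulk order until you have seen that primer work with all four NTPs. Your pilot cannot establish that it will.

Some promoter-binding polymerases fix the template end in place, with one base at the incoming nucleotide position (+1) and its neighbour out of reach. A primer pairing past +1 may limp along until the NTP complementary to the +1 base is included, and then yield nothing detectable. The likely cause is competition for the site. Strengthening the duplex with further matches would not fix the bad fit.

This is known only qualitatively, from a different polymerase, and yours may be more forgiving if its template slides. One small gel will tell you.

Buy a little of the same primer minus its 3′ base, giving two matches. With a structure you would aim the primer's end at the +1 base, but without one you need the pair.

Use the second base from the template's 3′ end as your working guess for +1. Give each primer a mix without that base's partner NTP, as long as some extension remains possible. In the next tube add the partner, and in a third use everything. A product that climbs the gel is good. One that drops out means you should go to the shorter overlap.

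Add two controls, detected with a labelled NTP. One has no primer, and the other has a dinucleotide complementary to the first two template bases. Dinucleotide extension separates a priming problem from dead enzyme. An empty unprimed lane proves little, because nucleotide binding need not lead to synthesis.

Before giving students any sizes, verify a deliberately stalled product:

Length = primer length + last template position copied − overlap.

Your 7-mer, stopped after position 9 by a missing NTP, should reach 14 nucleotides, perhaps with misincorporation bands near 16. If your template links both promoter ends, the complete mix may also give two long RNAs roughly ten bases apart, possibly from partial readthrough of the bound 5′ hook.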